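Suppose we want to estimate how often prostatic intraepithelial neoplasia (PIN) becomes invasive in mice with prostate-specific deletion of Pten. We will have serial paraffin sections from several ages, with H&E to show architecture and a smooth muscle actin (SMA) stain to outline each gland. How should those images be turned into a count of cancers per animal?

Begin with what produces each image. SMA staining records muscle, whereas invasion means epithelium entering stroma. Therefore:

SMA-poor lesions = those with visible stromal extension + those without it.

Equating SMA loss with cancer counts both terms. In FVB Lo-MYC mice the second is substantial, as cribriform PIN often sheds nearly its whole sheath while retaining some basal cells. For Pten deletion, this is something to check for, and the Lo-MYC criteria are only a starting point.

To separate the terms, inspect each SMA-poor border on H&E. Luminal bridging without stromal entry stays PIN, with complete gaps recorded.

Next, divide the first term using keratin 5 or p63 on an adjacent section, with benign glands as controls. Small nests entering stroma through gaps are apparent microinvasion, even if basal cells persist. Infiltrating glands lacking them, confirmed at a deeper level, are unequivocal carcinoma.

Basal cells beside a complete gap might indicate a still-contained lesion, or might be remnants in one already invading. The images don't decide this, so report the two counts separately.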